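A lung specialist would naturally expect a reference pooled across ancestry groups to fall between the separate references. In very old adults, it can exceed them all, probably because its fitted age curve absorbs changes in the ancestry mix from one age to the next. More generally, an average moves when its ingredients change proportion, even if no ingredient changes.

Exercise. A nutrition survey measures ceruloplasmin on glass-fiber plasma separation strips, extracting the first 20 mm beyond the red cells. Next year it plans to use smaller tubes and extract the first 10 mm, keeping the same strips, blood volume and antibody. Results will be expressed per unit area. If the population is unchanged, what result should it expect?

Solution. Each extract is a pooled average, with bands of strip in place of ancestry groups. Shortening the piece doubles the share of the band touching the red cells. That first 5 mm can yield nearly twice the protein per area of the rest, an unexplained property of these strips. Expect a spurious rise of roughly a quarter, although the size rests on one design.

Here, unlike the lung reference, the mixture is easily fixed in advance. The survey should map its device, discard the first 5 mm, and always extract one piece from 5 to 20 mm, where the decline is gentle. It should normalize remaining strip-wide offsets to total protein, keep raw values, and run old and new cuts on paired strips before linking the years.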